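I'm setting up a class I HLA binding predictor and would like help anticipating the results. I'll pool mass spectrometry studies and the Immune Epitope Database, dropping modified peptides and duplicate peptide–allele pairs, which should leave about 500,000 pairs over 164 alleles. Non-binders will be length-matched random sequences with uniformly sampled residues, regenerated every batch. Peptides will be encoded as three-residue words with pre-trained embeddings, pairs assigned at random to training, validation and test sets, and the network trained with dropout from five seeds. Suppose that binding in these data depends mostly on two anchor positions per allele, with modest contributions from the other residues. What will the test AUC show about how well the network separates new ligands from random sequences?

Let's follow a ligand from the database to the score. It survives removal of exact duplicate pairs, but its relatives survive too, including length variants, single substitutions and the same peptide paired with another allele. Random splitting can put one in training and another in testing, so could we be rewarding memory?

For that to matter, many test ligands would need to be recognisable through their relatives while being hard to recognise from their motif. Here we average about 3,000 pairs per allele, and binding depends mostly on two anchors. The three-residue words retain that information, so the network can learn the rule from many unrelated peptides. An unfamiliar ligand with the right anchors already outranks most random sequences, leaving memory little to add. Sparse alleles could benefit more, but contribute little to the pooled AUC.

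Now we follow a negative. It is freshly generated, so it cannot usefully be memorised, and its small chance of being a real binder slightly lowers the AUC. Uniform sampling also gives it more tryptophan and cysteine than natural ligands have, providing an extra clue. That would flatter a claim about discriminating natural non-binders, but it is a real part of the comparison with random sequences that we are making.

We should expect a high AUC, roughly 0.95 or above, that fairly reflects separation of new ligands from these random sequences for the well-represented alleles. Splitting by sequence cluster would probably lower it only slightly. Performance against proteome-derived peptides would need its own test.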